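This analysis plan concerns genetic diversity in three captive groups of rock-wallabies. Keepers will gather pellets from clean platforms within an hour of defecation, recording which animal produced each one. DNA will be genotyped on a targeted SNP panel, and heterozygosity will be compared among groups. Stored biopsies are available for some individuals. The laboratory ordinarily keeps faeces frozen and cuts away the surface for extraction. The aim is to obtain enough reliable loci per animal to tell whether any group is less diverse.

Sample handling will be decided before the main collection. In koalas, shaving pellets that were frozen untreated leaves roughly two thirds of loci uncalled. Washing the fresh pellet and freezing only the liquid cuts this to roughly a sixth, near the level for tissue. That advantage is established for fresh, soil-free koala pellets with one kit and a population-specific capture panel, so we will test it in wallabies first.

1. We will take matched pellets from animals with biopsies, using the collection and storage conditions planned for the main study. One pellet from each pair will be frozen and shaved as usual.
2. Within two hours of defecation, the other will go intact into a 5 mL tube holding 800 µL of CD1 lysis buffer from the PowerFecal Pro kit. We will confirm beforehand that wallaby pellets fit this tube.
3. We will invert the tube ten times and remove the pellet. Both actions are required, since it is not known which one matters. Koala pellets simply frozen in buffer lose about half their loci.
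4. The wash will be frozen immediately at −20°C and extracted within a month.
5. The liquid will enter the kit's first step, followed by one hour at 65°C and seven minutes of vortexing at maximum speed. After completing the extraction, we will elute in 100 µL and concentrate to 50 µL.
6. For each sample, we will divide uncalled loci by all panel loci. Total DNA will not be used to rank methods, because it includes DNA from microbes and food.
7. Separately, we will calculate the proportion of genotypes matching the biopsy, among loci called in both.

If washes call more loci and agree with the biopsies, all three groups will be sampled by washing before heterozygosity is compared. Otherwise, we will retain the existing procedure.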